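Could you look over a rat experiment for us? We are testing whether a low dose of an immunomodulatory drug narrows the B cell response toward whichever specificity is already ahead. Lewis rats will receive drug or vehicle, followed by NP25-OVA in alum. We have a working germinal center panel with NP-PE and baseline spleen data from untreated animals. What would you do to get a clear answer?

Replace the NP25 before dosing anything. Such heavy coupling can leave NP with almost no rivals, so further narrowing would go unseen. Titrate downward in untreated rats until you have an OVA-led conjugate and an NP-led conjugate, each retaining a countable minority. Start around 3 and 9 NP per OVA, though these figures come from limited mouse work and your pilot must decide. Add an OVA tetramer stain, calculate the usual leader over the runner-up for each rat, and compare drug with vehicle. True narrowing should favor OVA with the lighter conjugate and NP with the heavier one.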